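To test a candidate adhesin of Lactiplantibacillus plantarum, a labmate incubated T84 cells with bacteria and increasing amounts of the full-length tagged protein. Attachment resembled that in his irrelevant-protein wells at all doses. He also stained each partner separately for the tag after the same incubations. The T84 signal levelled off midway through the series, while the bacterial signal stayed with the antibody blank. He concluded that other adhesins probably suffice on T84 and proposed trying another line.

Adhesion counted in the presence of a soluble adhesin reflects the bacteria it displaces and any extra bacteria it ties to the cells. The second contribution arises when the added protein holds on to both surfaces. In that case it can conceal or reverse inhibition, and a fragment that binds only the host is required.

Here the bacterial signal stayed with the antibody blank under the conditions of the assay. The protein has no hold on the bacteria, so it cannot be tying them down, and making a fragment would add work without clarifying anything. Too low a dose is also an unlikely explanation, since T84 binding had already reached its plateau.

His reading is therefore reasonable, and he should proceed with the same preparation. On the next line he should confirm saturation, add protein and bacteria together for an hour, wash, and divide bacteria per cell by the irrelevant-protein value. A ratio below one would indicate that the protein blocks sites the bacteria use. The present result applies only to T84 and leaves a role elsewhere open.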